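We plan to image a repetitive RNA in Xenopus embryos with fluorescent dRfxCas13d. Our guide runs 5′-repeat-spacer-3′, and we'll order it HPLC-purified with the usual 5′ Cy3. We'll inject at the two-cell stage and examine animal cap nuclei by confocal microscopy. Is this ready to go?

I'd change the order, because it adds bulk to a part that must be recognised. Attachments can impair a molecule before the experiment begins. A fluorescent fusion can weaken a Toxoplasma kinase, probably through size, so that removing it seems not to affect gliding.

Your dye would sit on the direct repeat. With dPspCas13b in zebrafish, that can abolish labelling, probably by disrupting folding or recognition. For your system it's a suspicion, but you could miss RNA that is there.

Leave the repeat native and modify the spacer end, which is 3′ for RfxCas13d. Use 2′-O-methyl phosphorothioate on the last three nucleotides, since that chemistry works there in zebrafish. If you need Cy3, put it there too, and compare with dye-free and non-targeting guides, confirming puncta by single-molecule FISH.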